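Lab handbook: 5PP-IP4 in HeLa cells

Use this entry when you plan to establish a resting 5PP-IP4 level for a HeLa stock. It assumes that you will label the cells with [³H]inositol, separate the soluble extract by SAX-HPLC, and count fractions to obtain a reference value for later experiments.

1. Label a matched line lacking every expressed IP6K alongside your stock. In HCT116 cells, part of the apparent 5PP-IP4 peak survives IP6K deletion, so a matching retention time is insufficient. Whether HeLa shares this behavior needs checking.
2. Run radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5 standards. They must resolve and match separate sample peaks for your boundaries to be meaningful.
3. Integrate those peaks individually. The minor IP5 rises in IP6K-null HCT116 cells, so pooling can mask the fall beside it.
4. Verify that the null line has no detectable IP7 or IP8, with IP6 and the major IP5 unchanged. This shows that the control is working.
5. Divide peak counts by lipid counts to allow for differences in labeled material. Calculate R as null divided by wild type, giving a net IP6K-dependent share of 1 − R. This equals the 5PP-IP4 share only if both lines carry the same remnant.
6. Assign the entire peak to 5PP-IP4 if it vanishes in the null. If it persists, enter the remnant as unidentified and only the difference as IP6K-dependent.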